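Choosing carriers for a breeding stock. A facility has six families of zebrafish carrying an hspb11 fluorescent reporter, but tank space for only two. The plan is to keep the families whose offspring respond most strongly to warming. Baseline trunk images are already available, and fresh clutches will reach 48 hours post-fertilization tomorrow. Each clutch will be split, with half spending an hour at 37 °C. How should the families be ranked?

Most people would anesthetize the embryos, line them up and heat them, but every family could then look unresponsive. Mild warming appears to induce this reporter through muscle activity, so tricaine during that hour alone abolishes the response. Instead, heat freely moving embryos, and anesthetize them only for imaging 4–5 hours later. Rank families by mean heated trunk fluorescence divided by that of unheated siblings. The evidence rests on one line, so before retiring any family, check heated and unheated siblings under tricaine too, expecting a ratio near one.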